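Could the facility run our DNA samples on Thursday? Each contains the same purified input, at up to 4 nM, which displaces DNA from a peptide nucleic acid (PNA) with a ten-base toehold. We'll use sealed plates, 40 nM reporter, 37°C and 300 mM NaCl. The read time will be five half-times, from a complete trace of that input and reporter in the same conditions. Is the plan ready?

Evaporation is the usual concern with warm plates, but yours are sealed. A single timed reading also makes me ask where the timing originates, since expectations imported from another material can mislead. Copper powder's tendency to destroy pesticides, for example, overpredicts losses with coarse, rinsed granules, probably because they have less surface.

Imported DNA timing would have you read too early. Displacement from PNA in these conditions improves through ten toehold bases and still only nears 10⁵ M⁻¹s⁻¹, taking minutes to tens of minutes at your concentration.

But you import nothing. Your half-time will come from the very reaction you're running, so its slowness is already counted. Five half-times gives about 97% completion, and with reporter in excess that holds across your samples. Go ahead with the ten-base reporter and the single reading as planned.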